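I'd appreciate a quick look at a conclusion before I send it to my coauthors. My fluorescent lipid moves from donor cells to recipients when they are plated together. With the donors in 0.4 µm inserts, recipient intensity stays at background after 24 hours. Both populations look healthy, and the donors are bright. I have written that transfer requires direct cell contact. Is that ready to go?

Hold that sentence for one more experiment. Your membrane prevents contact, but it may also stop bulky carriers such as microvesicles or lipid droplets.

Repeat the inserts together with a conditioned medium arm, matching donor-to-recipient ratios. Collect dye-free medium from washed, labeled donors after a day. Pellet the cells gently (300 × g, five minutes), take the liquid with its floating fat, and make sure no donors came along. Above all, leave it unfiltered and unfrozen. Put 500 µL on recipients in 24-well plates and collect confocal stacks at 6 and 24 hours, using the last donor wash as your carryover control.

Also test some of that batch after 0.4 µm filtration. One minus the ratio of filtered to unfiltered signal, each corrected for background, estimates what the filter removes. Filtering albumin-bound probe will show whether sticking contributes.

Should only the unfiltered medium work, write that transfer occurs without contact and may involve large carriers. That interpretation is tentative until you isolate and image them. Should both routes fail while parallel mixed cultures succeed, you can reasonably suggest contact dependence.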